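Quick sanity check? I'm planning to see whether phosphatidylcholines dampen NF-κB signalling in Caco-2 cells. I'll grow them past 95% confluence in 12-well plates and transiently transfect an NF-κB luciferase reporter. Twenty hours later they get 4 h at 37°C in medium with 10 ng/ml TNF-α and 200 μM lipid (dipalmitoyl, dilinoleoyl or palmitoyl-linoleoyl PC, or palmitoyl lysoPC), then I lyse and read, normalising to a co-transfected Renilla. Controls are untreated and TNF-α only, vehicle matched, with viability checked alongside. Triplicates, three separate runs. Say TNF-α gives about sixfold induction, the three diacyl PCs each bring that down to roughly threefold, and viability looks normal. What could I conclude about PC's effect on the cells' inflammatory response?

The treated wells differ from the TNF-α control by containing lipid particles, which might bind the cytokine before it reaches cells. Lipid is in large molar excess, at 200 μM against roughly 0.2 nM TNF-α trimer. However, cutting induction from sixfold to threefold would probably require removing well over half the cytokine, since 10 ng/ml is usually near the top of the response curve. Soluble TNF-α has little affinity for zwitterionic PC bilayers at neutral pH, so depletion on that scale is unlikely.

Normalisation also assumes that lipid leaves Renilla unchanged. Transfection precedes treatment by twenty hours, so delivery should be comparable, and Renilla would have to double within four hours to explain the result. That is improbable with normal viability, and the raw counts would reveal it. LysoPC at this concentration can damage membranes and should be judged separately, but it does not affect the diacyl comparison.

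The result would support the conclusion that these three PCs, at 200 μM, dampen TNF-α-induced NF-κB transcriptional activity in Caco-2 cells, halving the signal and removing about 60% of the rise above baseline. It would not identify the step affected. Measuring an endogenous output such as IL-8 would extend the claim to the wider inflammatory response.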